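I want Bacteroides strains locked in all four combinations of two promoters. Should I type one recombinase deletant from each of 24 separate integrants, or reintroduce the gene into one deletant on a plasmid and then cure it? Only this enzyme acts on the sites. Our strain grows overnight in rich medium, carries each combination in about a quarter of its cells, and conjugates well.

Best answer: Continued flipping by a backup enzyme isn't a concern, as nothing else acts on your sites.

You are proposing to sample states by freezing them, which can go badly because the frozen clones inherit the population's proportions. Where a promoter is hardly ever ON, deletants keep turning up in the dominant arrangement, and a spell with plasmid-borne recombinase is the way to recover the others.

That trouble requires a rare state or closely related clones. Your combinations are equally common, and your deletants arise separately. The chance of missing a given combination is 0.75 to the power of 24, about one in a thousand. Make the independent deletions, type both promoters, and restreak several isolates of each combination.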